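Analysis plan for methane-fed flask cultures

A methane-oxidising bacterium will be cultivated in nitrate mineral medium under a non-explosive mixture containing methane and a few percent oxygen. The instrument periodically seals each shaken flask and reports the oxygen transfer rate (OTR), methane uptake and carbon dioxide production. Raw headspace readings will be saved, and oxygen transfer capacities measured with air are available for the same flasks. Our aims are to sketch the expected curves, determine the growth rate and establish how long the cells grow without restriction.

We expect a broad shoulder lasting hours. Treating the start of the plateau as the end of unrestricted growth, as is usual with air, would place that event several hours late. Transfer obeys OTR = kLa × (C* − C), with kLa the transfer coefficient, C the dissolved oxygen and C* its saturation value. In this feed, respiration appreciably lowers headspace oxygen and therefore C*, so the driving force weakens as demand rises.

1. Predict the ceiling by multiplying the capacity in air by the feed's oxygen percentage divided by 21. Sketch a slow approach, allowing the real plateau to lie slightly lower.

2. Calculate the fraction of oxygen lost per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Use mol/L/h, litres, hours, kelvin and bar, with R = 0.08314. Inspect the raw readings for both closure dips and decline across cycles. Small dips do not ensure a sharp corner.

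3. Obtain the growth rate from the slope of ln(OTR) against time, using only the linear portion. Report the first sustained departure from that line as the end of unrestricted growth. This step matters most, because shoulder points pull the slope down.

4. Include three filling volumes. Transfer limitation should make fuller flasks slow sooner and settle lower. Methane limitation is unlikely if its uptake remains well below its own transfer capacity.

5. Follow the molar ratios. As oxygen becomes limiting, expect oxygen used per methane to move from roughly 1.5 towards 2, with more carbon dioxide released per methane.

6. Include a second nitrate concentration, since nitrate exhaustion can mimic these signs. Attribute the bend to nitrate only if it moves.

Evidence for this shape is narrow. Headspace depletion is an unproven cause, and cellular oxygen affinity may contribute, so all timings will come from our own traces.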